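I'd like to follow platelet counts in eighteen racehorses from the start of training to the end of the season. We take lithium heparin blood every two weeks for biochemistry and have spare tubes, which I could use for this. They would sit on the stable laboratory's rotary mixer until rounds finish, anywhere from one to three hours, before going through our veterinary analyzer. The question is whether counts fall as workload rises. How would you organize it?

Most people would run the spare tubes and plot the counts against date. The trouble is that a change in mixer time could pass for a training effect. Human platelets clump in rotated citrate or magnesium sulfate, losing about 30% of their count in three hours, while EDTA counts hardly move. That is grounds for suspecting your routine, though it cannot tell us what equine heparin blood will lose.

The simplest solution is an EDTA tube at each visit. If you need heparin, draw pairs from about ten horses and count them at once. Put one of each pair on your mixer and keep the other upright and motionless. Recount after three hours, inverting just beforehand. Express each change as a percentage of that tube's fresh count, and require the average for your chosen handling to be within about 4.5%. If mixing fails, drop it. If standing fails too, count earlier.

Confirm any low result from a mixed tube with a fresh, prompt count rather than a correction factor. Start the season with EDTA.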